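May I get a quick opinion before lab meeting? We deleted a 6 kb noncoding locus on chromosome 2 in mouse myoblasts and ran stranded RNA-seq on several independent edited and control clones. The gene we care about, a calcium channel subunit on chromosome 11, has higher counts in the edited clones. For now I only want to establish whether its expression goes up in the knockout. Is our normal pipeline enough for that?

Most people would start with a differential expression test on gene counts, and that is right here. Counts can mislead near a deletion, where transcripts that have lost their termination signals may run into adjacent genes. Your channel gene is on another chromosome, so no such extension can reach it. Run DESeq2 on raw counts with clones as replicates, check that the clones agree, and give the fold change and adjusted P value. If the increase holds, report higher expression in the knockout, without implying that the regulation is direct.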